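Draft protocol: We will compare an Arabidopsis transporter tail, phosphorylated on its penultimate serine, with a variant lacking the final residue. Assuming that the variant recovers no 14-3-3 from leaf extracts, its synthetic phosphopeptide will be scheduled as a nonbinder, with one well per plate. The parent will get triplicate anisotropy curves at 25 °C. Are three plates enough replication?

Comments: The allocation treats a failure with several possible sources as the loss of one function. Functions that share machinery often fail together. In immune cells, depleting the trafficking protein Sec22b to block one delivery route can also deplete a class of endosomes, possibly inflating that route's importance.

Here the missing residue may serve the plant kinase as well as 14-3-3, so single wells could leave a respectable affinity unmeasured. In a mammalian channel tail, this deletion hampers phosphorylation and looks null in cells, although the phosphopeptide binds only 3- to 23-fold more weakly and beats a related functional tail. For your transporter that is a starting guess, so settle replication after a pilot.

1. Provisionally multiply the parent's Kd by 3 to 25.
2. Titrate 10 nM of each phosphopeptide with 1 nM to 100 µM protein, including unphosphorylated controls.
3. If the variant binds, give it triplicate curves centred on its fitted Kd.
4. Measure phosphorylation in leaves separately, using phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.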